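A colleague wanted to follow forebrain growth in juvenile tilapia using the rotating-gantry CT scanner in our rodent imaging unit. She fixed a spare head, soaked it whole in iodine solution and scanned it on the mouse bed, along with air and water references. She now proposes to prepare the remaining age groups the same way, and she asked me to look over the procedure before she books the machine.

I recommend taking out both lenses before staining. They accumulate enough iodine to harden this scanner's beam, as in benchtop micro-CT, and the resulting bands and streaks can falsely darken the forebrain. Air and water references cannot repair such a local error. Make a small cut at each corneal margin, sever the ligament and muscle holding the lens, and lift it out without tugging. Leave the eye cups seated to protect the optic nerves and brain. These small skulls can stay closed, because regularly renewed stain reaches the brain within days.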